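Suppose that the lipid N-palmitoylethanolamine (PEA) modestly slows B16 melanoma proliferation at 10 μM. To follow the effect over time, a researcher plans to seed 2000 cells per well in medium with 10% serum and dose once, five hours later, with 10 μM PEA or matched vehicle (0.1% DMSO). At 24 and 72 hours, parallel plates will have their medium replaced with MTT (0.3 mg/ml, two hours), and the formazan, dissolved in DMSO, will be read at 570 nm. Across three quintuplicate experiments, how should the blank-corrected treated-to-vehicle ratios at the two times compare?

Let's start with what the ratio measures. If MTT signal follows cell number, a small reduction in growth rate compounds with time. Taking a rough doubling time of 18 hours and a 15% slowing, we get a ratio near 0.87 at 24 hours and 0.66 at 72 hours.

Now we ask what happens to our single dose. Cells can hydrolyse PEA to palmitic acid and ethanolamine, so could palmitate be responsible? Complete conversion gives only 10 μM, in medium containing roughly 30 to 50 μM albumin with several fatty acid binding sites apiece. Palmitate toxicity usually needs around ten times that concentration or more, so it is an unlikely explanation. Hydrolysis and adsorption to plastic could also reduce exposure, but we start with few cells, and albumin helps keep the lipid in solution. Even if PEA disappeared after a day, both populations would then grow at the same rate and the ratio would hold. Returning to one would require catch-up growth.

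That could happen if the vehicle wells filled up first. From 2000 cells we expect roughly 30,000 by 72 hours, which approaches confluence in a 96-well plate. That may trim the difference, but erasing it would need a sustained plateau, and a look at the wells will tell us.

Finally, could the readout mislead us? B16 melanin absorbs at 570 nm, but we remove the medium and its secreted pigment, and what remains should be small beside the formazan. That exchange also removes most remaining PEA before MTT reduction, and the DMSO exposure is matched.

So we expect the treated-to-vehicle ratio to be slightly below one at 24 hours and clearly lower at 72 hours, roughly 0.9 and 0.7 for our illustrative effect. PEA loss and crowding may soften that decline, but are unlikely to reverse it.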